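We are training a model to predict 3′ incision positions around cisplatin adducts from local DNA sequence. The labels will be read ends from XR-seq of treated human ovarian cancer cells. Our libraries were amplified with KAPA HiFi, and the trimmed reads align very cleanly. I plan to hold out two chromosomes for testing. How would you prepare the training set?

Clean the labels before splitting. Fragments that missed 3′ ligation can amplify from internal bases resembling the adapter, which then get trimmed away. Your model would learn that false cut signal, and held-out chromosomes would reward it.

Group reads by length and measure how often the strand-correct downstream genomic triplet equals your adapter's first three bases. Chance is those bases' background frequencies multiplied together. If you see an excess concentrated in shorter reads, exclude every matching read, long or short. Exclude matching negative examples too, or the model will learn an artificial avoidance.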